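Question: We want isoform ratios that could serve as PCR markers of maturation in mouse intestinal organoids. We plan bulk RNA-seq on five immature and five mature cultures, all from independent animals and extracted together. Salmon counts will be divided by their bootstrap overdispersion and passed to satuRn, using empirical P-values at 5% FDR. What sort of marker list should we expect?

Best answer: Pseudoreplication would be most people's first concern, but each culture has its own donor.

I would look instead at whether the test suits both the preprocessing and the sample size. Numbers adjusted for one statistical model may behave badly in another, and a test that works on large cohorts may be nearly blind on small ones.

Expect a short or empty list, since satuRn finds very little with five per group. If you then take its best-ranked transcripts regardless of significance, division may have placed extra false ones among them. This is probably because dividing isoforms by different amounts changes the proportions and totals being modelled. You could order useless primers, or abandon a search that would have succeeded.

For satuRn, use raw estimated counts. For this experiment, though, keep the division and change the test. Division benefits edgeR, limma and DEXSeq, while leaving DRIMSeq much as it was. In edgeR 4.6 or later, filter and normalise after dividing, run glmQLFit and diffSplice, and rank transcripts with topSplice's t-tests. You should recover many more real switches with the FDR held down. Not every lab sees the same pattern, so inspect the P-value histogram for a flat background, and confirm the leading markers in fresh cultures.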